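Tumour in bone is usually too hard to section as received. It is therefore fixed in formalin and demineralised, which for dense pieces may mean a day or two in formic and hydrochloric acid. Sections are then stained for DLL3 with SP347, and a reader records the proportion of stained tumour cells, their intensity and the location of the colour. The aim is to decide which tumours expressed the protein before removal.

Consider the observed staining as two contributions:

Observed staining = surviving true staining + staining created by processing.

If the last term were zero, any signal would prove expression. After prolonged strong acid, we cannot assume that it is zero, because negative cells can acquire membranous staining while expressing cells fade. The slide is thus not a lower bound on expression, and neither intensity nor percentage separates the terms.

Location helps. True staining is typically granular and cytoplasmic, while the artefact is membranous. We therefore establish the reagent and duration, then record the two compartments separately. Granular cytoplasmic staining supports a positive call. Membranous-only staining could come from a negative tumour, or from an expressing tumour whose true signal was erased. Since both fit, we report "indeterminate, possible decalcification artefact" and withhold the specimen from positive sets.

Both changes are fixed in the block, so resolution requires undecalcified or validated, gently decalcified tumour.

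Evidence comes only from limited cell-line work. To test the last term locally, process known negative material identically and compare it with formalin-only material.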